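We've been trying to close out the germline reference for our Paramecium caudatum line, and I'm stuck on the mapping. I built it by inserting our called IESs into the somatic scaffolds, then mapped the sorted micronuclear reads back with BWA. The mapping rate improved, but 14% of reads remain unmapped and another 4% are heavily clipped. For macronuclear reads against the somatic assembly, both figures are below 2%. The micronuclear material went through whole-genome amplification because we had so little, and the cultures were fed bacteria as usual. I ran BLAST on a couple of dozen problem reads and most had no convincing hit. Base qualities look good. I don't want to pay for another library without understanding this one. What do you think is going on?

My best bet is that most of those reads are real germline DNA that your reference cannot contain. Inserting IESs into somatic scaffolds does not restore imprecisely eliminated regions, including transposons and satellites. These are poorly represented in databases, so missing BLAST hits are unsurprising. I wouldn't buy another library yet.

There are three contributors worth separating, likeliest first:

1. Missing germline sequence should give AT-rich, often repetitive contigs, with clips stacking at consistent positions or scaffold ends. Stacks at internal TA sites suggest uncalled IESs. Add those IESs and keep the other contigs as unplaced germline sequence.
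2. Food bacteria or endosymbionts should give gene-dense contigs with bacterial protein hits, often at a distinct GC content and coverage. Filter by mapping against those contigs and the food organism's genome. Don't filter on GC alone, since Holospora is also AT-rich.
3. Amplification chimeras probably explain some of the clipping, but few wholly unmapped reads. They give scattered, mostly unique breakpoints, often joining nearby sequence in inverted orientation. Require several independent fragments for any new junction.

The quickest test is to assemble the unmapped and clipped reads with their mates, using SPAdes in single-cell mode to tolerate uneven coverage. Plot GC against coverage, and search the contigs with DIAMOND blastx under both the ciliate and bacterial genetic codes. Then map your macronuclear reads to them. Nonbacterial contigs with good micronuclear coverage and almost no macronuclear coverage are your germline candidates. Check reads that won't assemble for abundant k-mers, which reveal satellites, and confirm a few junctions by PCR on unamplified DNA.

Published estimates make the P. caudatum germline genome many times larger than the somatic one, so 14% is, if anything, low. Count reads with and without IESs at known junctions to check for macronuclear carryover.

For IES analysis, your current reference is usable if described as MAC+IES. A substantially complete germline assembly will need long reads, ideally from unamplified micronuclei.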